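Does a sturdy protein make a good binder? A small helical protein carrying a transplanted binding motif can stay folded when hot and still grip its target weakly, possibly because the helices are misaligned. Variants must be chosen by affinity. In general, meeting an easy requirement does not show that a harder one is met.

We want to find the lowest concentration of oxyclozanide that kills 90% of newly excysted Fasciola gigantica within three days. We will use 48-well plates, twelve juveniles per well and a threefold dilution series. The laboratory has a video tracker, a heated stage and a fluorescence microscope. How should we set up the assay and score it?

Any method we choose must separate an initial effect from the completed one, or partial successes will be counted as full ones. Tracking is our equivalent of the heat test: it shows that a fluke has stopped, whereas we need to know that it has died. It could give a lethal concentration that is far too low.

Juveniles of F. hepatica can remain motionless and alive for days at roughly a thousand times niclosamide's motility IC50. Neither complete nor potent immobilisation estimates killing in that species. We should suspect the same here and check directly.

1. Trial 0.5 µg/mL fluorescein diacetate with 4 µg/mL propidium iodide, for 20 minutes at 37°C in darkness. Untreated juveniles should be green and heat-killed ones red.
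2. Record movement at 72 hours against solvent controls, reporting it as motility inhibition.
3. Immediately wash those parasites three times in warm phosphate-buffered saline, and stain them.
4. Derive the lethal concentration from red-only counts, listing ambiguous individuals separately.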